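If you worked on amyloid, you'd assume that whatever vanishes when you inhibit cluster formation on fibrils must have come from fibrils. But the inhibitor can also neutralise clusters made from free protein. Two routes feed one assay, the drug affects both, and the route on the label takes all the credit.

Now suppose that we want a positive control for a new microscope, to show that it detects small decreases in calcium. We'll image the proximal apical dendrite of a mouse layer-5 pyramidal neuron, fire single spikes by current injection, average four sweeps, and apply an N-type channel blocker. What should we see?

Again, several routes feed one signal, and the drug may reach beyond its own. N-type entry is our fibril route, and the other calcium channels are the bystanders. This time, though, the bystanders can gain. N-type calcium activates BK potassium channels, which cut the spike short. Lose that, and the spike widens, and calcium can climb by about a quarter. We might blame a perfectly good microscope.

So a calcium blocker can change the spike enough to reverse your prediction, or, with T-type blockers that shrink it, probably exaggerate the fall. Other labs don't always see this, so check. For each blocker, image voltage at the same spot at 20 kHz. Then put on 1 μM iberiotoxin to block BK, take a fresh baseline, and add the N-type blocker. If the coupling operates in your cells, you should now see a fall of roughly a fifth.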